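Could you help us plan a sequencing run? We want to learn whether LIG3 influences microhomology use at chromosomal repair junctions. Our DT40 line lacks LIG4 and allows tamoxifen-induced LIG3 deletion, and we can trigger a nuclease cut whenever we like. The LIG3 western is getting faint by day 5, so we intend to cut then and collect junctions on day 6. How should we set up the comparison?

Junctions record whichever ligases were working when the breaks closed, so yours would reflect dying cells. Apoptosis starts around day 4, while LIG3 activity collapses by days 2 to 3 despite a persisting band.

First measure cohesive-ended plasmid joining in daily whole-cell extracts as products/(products + linear substrate), against diluted controls. This mainly detects LIG3, although LIG1, and LIG4 where present, repair chromosomes. Cut and harvest between activity loss and rising apoptosis, probably days 3 to 3.5, alongside uninduced cells. Other groups report mixed results, so establish that window before paying for sequencing.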